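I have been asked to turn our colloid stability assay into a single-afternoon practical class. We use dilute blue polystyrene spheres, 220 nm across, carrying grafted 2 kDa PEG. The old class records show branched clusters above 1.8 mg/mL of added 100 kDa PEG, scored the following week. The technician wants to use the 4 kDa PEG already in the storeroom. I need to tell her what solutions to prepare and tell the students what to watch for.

Thresholds like this arise when free coils are excluded from the gap between spheres, so osmotic pressure pushes the spheres together. That depletion attraction has to beat the repulsion of the coat. Small coils may penetrate the coat and have their attraction masked by it, although that explanation is untested.

If I scaled with the hard-sphere formula, I would ask for a few mg/mL, and the class would probably see nothing. For short PEG on such spheres, I should multiply the long-chain mass concentration by 40–50. That gives about 70–90 mg/mL, with no additional correction for chain mass.

I will request a 300 mg/mL stock, enough for 1:1 mixing up to 150 mg/mL. Because support for the multiplier is slim, I will rehearse with 0, 40, 60, 80, 100, 125 and 150 mg/mL, at the class's bead concentration and 20 °C. Then I can narrow the interval, or extend it upward if needed.

Students should watch for quickly forming blue sediment instead of branches, then check that diluting below onset disperses it again.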